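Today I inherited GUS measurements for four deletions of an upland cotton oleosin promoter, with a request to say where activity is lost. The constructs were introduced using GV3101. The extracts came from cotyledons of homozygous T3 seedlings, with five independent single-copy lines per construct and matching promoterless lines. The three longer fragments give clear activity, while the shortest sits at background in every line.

I will compare constructs across independent lines, using GUS activity per milligram of protein minus the promoterless value. Strain would worry me in a transient cotton assay, where GV3101 can deliver too little DNA to reveal weak fragments and the stronger LBA4404 provokes more wound transcription. These seedlings inherited their constructs, however, and were never inoculated. Every cell already carries the reporter, so changing strains would gain nothing. I will do the usual analysis and report that the shortest fragment has no detectable activity in cotyledons under these conditions.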